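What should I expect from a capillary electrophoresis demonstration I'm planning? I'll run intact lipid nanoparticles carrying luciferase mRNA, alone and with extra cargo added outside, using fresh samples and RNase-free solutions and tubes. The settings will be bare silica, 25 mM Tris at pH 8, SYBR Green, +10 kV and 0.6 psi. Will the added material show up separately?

Degradation is the first thing many would raise, but fresh samples and RNase-free handling address it.

Your readout distinguishes components only by transit time, so any that move alike would appear as one. On pulsed-field gels, an opened circular plasmid can disappear in this way into the band of a linear one. Such masking needs the positions to coincide, as they do for free plasmid and DNA-loaded nanoparticles at your settings, where it can suggest complete encapsulation. Your cargo is mRNA, which these conditions resolve from DNA-loaded particles and should also resolve from yours, provided that they migrate similarly.

Expect a distinct free mRNA peak that grows with the addition, alongside the particle signals. Go ahead on bare silica at +10 kV and 0.6 psi, staining both samples identically and overlaying the traces to show the increase.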